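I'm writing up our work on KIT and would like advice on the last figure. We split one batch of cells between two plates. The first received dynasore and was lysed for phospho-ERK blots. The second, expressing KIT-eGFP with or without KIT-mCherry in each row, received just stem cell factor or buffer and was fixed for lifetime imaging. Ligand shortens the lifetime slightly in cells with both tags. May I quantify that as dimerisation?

Your dynasore went only into the plate used for blotting. Its fluorescence can survive fixation and masquerade as energy transfer when it is in the imaged sample, but your imaged cells never met it.

Go ahead with E = 1 − τDA/τD, where τDA and τD are the lifetimes with and without KIT-mCherry, taken from the same row and treatment. Average by well, then compare ligand with buffer across biological replicates. A consistent rise in efficiency supports ligand-induced dimerisation, and the figure needs no drug correction.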